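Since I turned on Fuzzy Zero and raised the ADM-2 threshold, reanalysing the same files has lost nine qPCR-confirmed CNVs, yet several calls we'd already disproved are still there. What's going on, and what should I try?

You've most likely tightened filters that don't address your false positives. ADM-2 scores grow roughly as absolute mean log2 ratio times the square root of probe count, divided by noise. Real CNVs spanning a few probes often only just clear 6, while long, shallow artefacts can clear 8. Fuzzy Zero targets long, shallow calls, but can also remove real CNVs, including mosaics. Systematic artefacts can score highly and survive both.

Go back to your original settings (typically threshold 6) with Fuzzy Zero off. Then run each change separately, scoring against the nine confirmed and the disproved calls, to see which did the damage.

From the threshold 6 calls, keep those with at least two probes and an absolute mean log2 ratio above 0.3. Then require at least a third of the probes (two in a three-probe call) to reach +0.5 for gains or -0.8 for losses. Shallow artefacts seldom get that close to the single-copy values of +0.58 and -1. These cutoffs may not suit every design, so relax them if your confirmed CNVs have compressed ratios. Don't use either amplitude filter for mosaics or tumours.

Next, inspect the profiles by eye with a second reader, including uncalled target regions. For the remaining false calls, check in this order:

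- Calls recurring across unrelated samples suggest poor probes, segmental duplications or a CNV in the reference DNA. Flag or mask consistently bad probes. A different reference will distinguish a reference CNV.
- Broad, shallow calls that follow GC content suggest waves. Apply GC correction and check centralization.
- Calls concentrated in arrays with derivative log ratio spread above about 0.3 suggest poor DNA or hybridization, so repeat those samples.
- A clean, convincing call may be real. Check that the qPCR amplicon lay inside it and the calibrator had two copies.

Accept settings only if all nine return, then test them on independent positives, including small ones. If true and false calls still overlap, keep the sensitive settings. Confirm borderline calls and anything you plan to report.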